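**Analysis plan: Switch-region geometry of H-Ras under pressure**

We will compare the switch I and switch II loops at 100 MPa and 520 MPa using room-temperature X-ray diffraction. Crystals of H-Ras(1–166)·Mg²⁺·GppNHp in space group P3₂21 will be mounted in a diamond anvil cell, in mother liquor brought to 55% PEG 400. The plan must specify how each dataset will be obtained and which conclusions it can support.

**Acquisition.** Every crystal destined for 520 MPa will first spend a night at approximately 200 MPa. Direct compression is unsuitable because this form loses diffraction when carried continuously past 300 MPa, although it can diffract well above that pressure following the hold. Crystals for 100 MPa will be compressed normally.

**Records.** We will log ramp rates, holding pressure, holding time and total time in PEG. The procedure rests on qualitative evidence, and its best settings are undetermined, so test images will precede each collection. A blank image after a single ramp will not be reported as a pressure limit.

**Interpretation.** Loop differences will be described together with each crystal's history. Success after the hold will not be taken as proof of slow cooperative switching, since toughening by PEG could also explain it. Any claim about the cause will require a control soaked equally long at ambient pressure, with the medium and ramp rate matched.

**Decision.** If held crystals give usable data at 520 MPa, we will proceed to refinement. Otherwise, we will try much slower compression.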